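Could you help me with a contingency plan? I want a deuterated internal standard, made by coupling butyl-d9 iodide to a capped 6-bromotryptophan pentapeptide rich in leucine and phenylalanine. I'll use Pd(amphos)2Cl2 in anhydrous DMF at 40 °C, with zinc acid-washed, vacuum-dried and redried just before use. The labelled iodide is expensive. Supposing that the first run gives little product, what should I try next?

Most people would blame dull or damp zinc, but your washing and drying make that an unlikely culprit. I would look instead at the pairing of a very nonpolar reactant with one polar solvent. Wherever a reactant barely dissolves, adding more of its partner does little to bring the two together, and side reactions may take over. Your peptide could be scarce in solution while costly iodide is plentiful, so a second helping would probably waste label.

Peptides like yours can stall and shed bromine in neat DMF, probably through poor solubility. Change the solvent next, to anhydrous 3:2 DMF/DMSO, and check dissolution at your working concentration. Keep DMSO the minor component, since the neat solvent works less well, possibly because it binds the metals. The ratio rests on limited evidence, so rehearse with ordinary butyl iodide, at about five equivalents for 24–48 hours. Commit the label when LC-MS shows roughly 80–90% product and under 10% debrominated peptide.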